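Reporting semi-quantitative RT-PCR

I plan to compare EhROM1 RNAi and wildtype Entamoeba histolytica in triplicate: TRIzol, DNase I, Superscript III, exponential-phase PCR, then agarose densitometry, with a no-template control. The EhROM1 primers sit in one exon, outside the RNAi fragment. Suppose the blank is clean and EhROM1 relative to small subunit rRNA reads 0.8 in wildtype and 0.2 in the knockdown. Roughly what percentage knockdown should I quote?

I need band intensity to track transcript alone. In mammalian work, intron-spanning primers often ensure that, but Entamoeba genes have few introns, and these single-exon primers would amplify genomic DNA identically. A no-template blank cannot reveal that. Still, the RNA has been through both TRIzol and DNase, so carryover should be small. Even if DNA supplied a quarter of the knockdown band, subtracting 0.05 from both readings would only move the estimate from 75% to 80%. A no-reverse-transcriptase lane would confirm this cheaply. Because the primers lie outside the RNAi fragment, the construct's own transcript won't inflate the signal.

I also wonder about the reference, since rRNA is very abundant and saturates early. However, amplification is specified as exponential, and provided that holds for both products, with random or specific priming for the rRNA, the ratio is usable.

The knockdown retains 0.2 divided by 0.8, or a quarter, of the wildtype signal. I would quote approximately 75% knockdown of EhROM1 mRNA, normalised to small subunit rRNA by semi-quantitative RT-PCR, with the spread across the triplicates.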